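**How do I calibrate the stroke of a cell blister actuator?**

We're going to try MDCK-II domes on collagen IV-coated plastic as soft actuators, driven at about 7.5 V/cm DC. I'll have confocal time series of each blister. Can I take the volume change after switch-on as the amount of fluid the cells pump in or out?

Your curves will come from domes that deflate while the sheet around them crawls toward the cathode. That loss could be pumping, leakage or collapse, so no.

Stall the sheet with 25 µM LY294002 (silicone stencils out, 60 minutes at 37 °C, then continuous perfusion), and domes in nearly stationary patches inflate instead. Pick those patches without viewing volumes, and subtract the change in domes given drug without current. The drug may do more than stop movement, so quote your stroke as a volume response under PI3K inhibition.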